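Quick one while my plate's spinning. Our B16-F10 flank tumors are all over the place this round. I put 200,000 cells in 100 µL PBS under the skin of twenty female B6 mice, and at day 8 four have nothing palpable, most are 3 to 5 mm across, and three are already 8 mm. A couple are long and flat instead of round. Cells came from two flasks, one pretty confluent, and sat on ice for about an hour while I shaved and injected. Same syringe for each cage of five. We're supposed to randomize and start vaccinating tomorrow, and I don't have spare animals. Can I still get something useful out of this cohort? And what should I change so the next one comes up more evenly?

Yes, you can still use it. Measure everyone tomorrow, rank the thirteen or so mid-sized tumors by volume (length × width²/2), and randomize within size-matched blocks, spreading cages and flat tumors across arms. Stick to two arms, and expect to detect only a large effect. Analyze growth with starting volume as a covariate.

Decide now to keep the other seven out of the main analysis. The 8 mm tumors will probably reach your humane endpoint before a vaccine can act, but could provide tissue for testing your staining. The four negatives may come up late, so use them to check vaccine immunogenicity and don't count them as protected.

My best bet is that cells settled in the shared syringe, giving unequal doses. Next time, remix and load one dose per mouse. Long, flat tumors suggest tracking along the needle path or the wrong depth, and leakage could explain the misses. Under isoflurane, tent the skin, inject slowly with a 27G needle, look for a round bleb, and pause before withdrawing. If you recorded the order, a trend within cages points to settling, while a difference between flasks points to cell condition.

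Harvest at 50 to 80% confluence, pool the flasks, and check for over 90% viability. Shave the day before so you can finish within 30 minutes, and inject about 25% extra mice.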